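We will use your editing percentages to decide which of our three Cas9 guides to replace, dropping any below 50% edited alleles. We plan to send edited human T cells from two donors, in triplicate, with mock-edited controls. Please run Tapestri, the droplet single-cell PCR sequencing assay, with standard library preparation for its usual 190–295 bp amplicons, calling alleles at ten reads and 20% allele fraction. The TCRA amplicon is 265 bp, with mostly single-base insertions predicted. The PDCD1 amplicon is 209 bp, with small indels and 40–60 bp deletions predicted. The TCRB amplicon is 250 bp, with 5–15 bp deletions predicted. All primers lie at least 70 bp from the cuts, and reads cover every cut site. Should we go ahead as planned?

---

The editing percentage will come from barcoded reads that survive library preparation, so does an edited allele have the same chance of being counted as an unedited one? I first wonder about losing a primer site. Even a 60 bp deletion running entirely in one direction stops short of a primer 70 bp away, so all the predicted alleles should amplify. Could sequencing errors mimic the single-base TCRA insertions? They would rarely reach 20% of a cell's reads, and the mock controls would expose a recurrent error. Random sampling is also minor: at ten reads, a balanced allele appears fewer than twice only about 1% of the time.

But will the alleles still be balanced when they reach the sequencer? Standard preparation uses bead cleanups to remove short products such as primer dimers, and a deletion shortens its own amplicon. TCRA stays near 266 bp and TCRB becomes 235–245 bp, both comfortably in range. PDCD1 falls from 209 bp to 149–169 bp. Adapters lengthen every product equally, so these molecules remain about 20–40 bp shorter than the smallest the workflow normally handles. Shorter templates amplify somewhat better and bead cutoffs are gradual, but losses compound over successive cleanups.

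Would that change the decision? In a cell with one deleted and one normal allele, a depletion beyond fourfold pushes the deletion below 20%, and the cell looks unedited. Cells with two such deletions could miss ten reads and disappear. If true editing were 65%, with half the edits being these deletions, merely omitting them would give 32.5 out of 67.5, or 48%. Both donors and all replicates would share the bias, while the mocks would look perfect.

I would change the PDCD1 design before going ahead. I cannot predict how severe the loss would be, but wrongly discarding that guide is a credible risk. An amplicon of about 270 bp would keep the deletion products at 210–230 bp, inside the usual range. But would that make the number trustworthy? Only if product length is the whole problem, and the cleanup is merely my suspect. A read with a 60-base gap is also harder to align and call, and a longer amplicon might leave that loss untouched. I need a measurement that passes through neither this library preparation nor this caller. Bulk amplicon sequencing of the same cells would provide one. It has biases of its own, but long deletions that are common in bulk and scarce in the single-cell calls would point to undercounting.

So I would not go ahead exactly as planned. Run TCRA and TCRB unchanged, and pilot the longer PDCD1 amplicon, with reads still covering the cut. Compare its editing rate and deletion lengths with bulk sequencing before applying the 50% rule to that guide. I am confident the check is warranted, but unsure that extra length alone will remove the bias.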